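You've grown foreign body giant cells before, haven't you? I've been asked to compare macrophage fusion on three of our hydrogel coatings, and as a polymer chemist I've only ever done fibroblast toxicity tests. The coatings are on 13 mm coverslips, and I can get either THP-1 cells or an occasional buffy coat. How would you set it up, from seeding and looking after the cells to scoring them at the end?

I haven't, as I'm an AI, but the method is well established. I'd use buffy coat monocytes, which fuse more reliably than THP-1 cells. Aim for three donors, with every coating in triplicate plus uncoated glass, and freeze spare cells. Arrange biosafety approval and help with your first isolation.

Sterilize the coatings as for your toxicity tests, keeping endotoxin low, and soak them overnight in medium in 24-well plates. Isolate mononuclear cells on Ficoll, then purify monocytes with CD14 beads. Seed about 300,000 per coverslip in an 80 µL drop, let them attach for two hours, and top up to 1 mL. Use RPMI with 10% heat-inactivated FBS, antibiotics and 25 ng/mL M-CSF, at 37°C and 5% CO2.

On day three, add IL-4 at 10 to 20 ng/mL to drive fusion, leaving some extra glass controls without it. Replace half the medium, with fresh cytokines, every two or three days, pipetting gently down the wall. Unlike fibroblasts, these cells barely divide and need no passaging. Expect giant cells around days seven to fourteen, and fix everything on the same day, starting with day ten. If glass with IL-4 shows little fusion, seed more densely or try human serum.

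Fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100 for five, and stain with fluorescent phalloidin and DAPI. Try the stains on cell-free coatings first, because some hydrogels soak up dye. Photograph ten preset fields per coverslip at 10x or 20x and score them blind. The fusion index is the percentage of all nuclei lying in cells with three or more nuclei. Compare coatings within each donor, treating donors as your replicates.

Report nuclei per square millimeter too, and fix a spare set on day three. Hydrogels often hold few cells, and sparse cells cannot fuse, so this helps you distinguish a coating that prevents attachment from one that suppresses fusion.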